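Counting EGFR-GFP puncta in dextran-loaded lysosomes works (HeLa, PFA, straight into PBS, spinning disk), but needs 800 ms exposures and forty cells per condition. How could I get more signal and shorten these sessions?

Try permeabilising at neutral pH before imaging. EGFP is half quenched at about pH 6, and it can stay dim in lysosomes after PFA and PBS alone, so you may be seeing only a fraction of your signal. Leftover acidity is a plausible but unproven reason, so test the gain in your cells first.

On a spare fixed dish, image a field, add 0.25 mg/mL saponin in PBS at pH 7.4 for 20 minutes at room temperature, and reimage with identical settings. An alternative is 0.1% Triton X-100 for 5 to 10 minutes. If the puncta brighten much more than the surface receptor, keep this step and cut the exposure accordingly. Use detergent only with lysine-fixable dextran, since ordinary dextran will leak out. Otherwise, try PBS containing 50 mM ammonium chloride at pH 7.5 to 8 for 5 to 10 minutes. Leave it on, because the effect can reverse.

If neither helps, degradation may be limiting the signal. Adding 100 µM leupeptin and 10 µM E-64d an hour before stimulation preserves more receptor, although you then measure cumulative delivery. Alternatively, stain with anti-GFP and a bright secondary, which amplifies the signal regardless of pH.

On the microscope, use your highest NA objective and try 2 by 2 binning if the resulting pixels stay around 200 nm or smaller. Steps of 0.4 to 0.5 µm usually suffice for counting, and you can raise the laser power provided bleaching across the stack stays small. A 60x objective covers nearly three times the area of a 100x, so forty cells may take only five to ten fields. Mark positions using the dextran channel and let the stage collect them unattended.

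Brighter images won't remove variation between cells, but subsampling your existing data will show whether twenty per condition, across at least three independent experiments, gives the same answer. Treat all conditions alike and avoid pooling old and new counts, since you will probably detect puncta you previously missed.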